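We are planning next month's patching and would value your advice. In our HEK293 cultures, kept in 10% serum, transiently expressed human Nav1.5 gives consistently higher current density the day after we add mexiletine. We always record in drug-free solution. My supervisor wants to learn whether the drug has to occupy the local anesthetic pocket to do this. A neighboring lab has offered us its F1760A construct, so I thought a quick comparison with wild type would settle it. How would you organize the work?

The quick comparison would probably show the mutant responding too, and you would wrongly conclude that the pocket is irrelevant. Although F1760 is central to acute block, the residue needed for mexiletine's long-term enhancement is Y1767. Docking suggests that it swings toward the fenestration between domains I and IV in closed or inactivated channels, where neutral mexiletine can contact it while being too small to touch F1760 as well.

1. Make Y1767A your main construct. This decision matters more than anything below. Accept the F1760A as a useful second mutant.
2. Run a pilot and use its variance to choose the numbers of cells and transfections. The gain may be only a few tens of percent.
3. Split every transfection, wild type included, into vehicle and 100 µM mexiletine for 24 hours. Account for your serum using free concentration = total concentration × unbound fraction.
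4. Wash thoroughly, since leftover drug blocks channels and can hide the gain.
5. Record with external sodium near 15 mM to maintain voltage control. Hold at about −140 mV, and verify full availability for each mutant.
6. Compute R = mean peak current density with drug / mean with vehicle for each construct. Expect R above one for wild type and F1760A, and close to one for Y1767A. If wild type fails to respond, the mutants cannot be interpreted.
7. Fit a model with construct, treatment and their interaction, nesting cells within transfections. The interaction tells you whether the responses differ, which separate significance tests cannot do.
8. Examine trafficking independently, by staining for membrane channels and seeing whether brefeldin A prevents the increase.

Word your conclusion cautiously. Support for Y1767 rests on limited recordings without binding measurements, and the docking was aimed at that residue, so it adds no independent confirmation. A flat response could also reflect altered folding or gating. Comparing baseline expression and gating, and trying a second concentration, will help you judge.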